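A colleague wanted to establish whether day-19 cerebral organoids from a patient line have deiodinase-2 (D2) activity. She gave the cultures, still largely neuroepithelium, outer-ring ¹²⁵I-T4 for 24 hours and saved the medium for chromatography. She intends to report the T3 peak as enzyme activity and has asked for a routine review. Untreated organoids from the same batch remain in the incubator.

The saved medium cannot establish that this line lacks D2. It contains only the T3 that survived and left the cells, which at this stage may be undetectable even when the enzyme works well. Deiodinase-3 can consume the product, and precursors may also hold on to it, though that has not been demonstrated.

She should sonicate the remaining organoids in ice-cold 0.1 M phosphate containing 1 mM EDTA and 0.25 M sucrose. A reasonable pilot uses 75 µg protein in 200 µL with 20 mM dithiothreitol, 100,000 cpm freshly purified tracer and 1 nM T4. It also needs 10 nM unlabeled T3, which competes with the radioactive product for deiodinase-3.

After two hours at 37°C, she should add 400 µL cold methanol, spin, and chromatograph the supernatant diluted in 20 mM ammonium acetate. Activity is twice the T3 fraction of counts above tissue-free blanks, times pmol T4, per mg protein per hour. Formation must be linear, with less than 20% of the T4 used. The result describes enzyme capacity rather than production in living cells.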